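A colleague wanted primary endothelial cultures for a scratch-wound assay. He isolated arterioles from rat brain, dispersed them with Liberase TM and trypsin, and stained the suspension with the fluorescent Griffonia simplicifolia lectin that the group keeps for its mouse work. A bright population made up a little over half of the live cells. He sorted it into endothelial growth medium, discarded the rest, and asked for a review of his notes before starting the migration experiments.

Most people would reach for this lectin too, because it labels mouse brain endothelium. In rat brain arterioles dispersed this way, though, it stains smooth muscle and misses the CD31-positive cells. He has probably plated muscle and discarded his endothelium.

Experience varies among labs, so he should check a fresh digest with lectin-FITC plus anti-CD31-PE. Separate populations support this reading, whereas heavy overlap makes the lectin inconclusive. He should sort CD31-positive, CD11b-negative cells for the assay, and label his existing cultures presumptive smooth muscle pending tests for Acta2 and Myh11.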